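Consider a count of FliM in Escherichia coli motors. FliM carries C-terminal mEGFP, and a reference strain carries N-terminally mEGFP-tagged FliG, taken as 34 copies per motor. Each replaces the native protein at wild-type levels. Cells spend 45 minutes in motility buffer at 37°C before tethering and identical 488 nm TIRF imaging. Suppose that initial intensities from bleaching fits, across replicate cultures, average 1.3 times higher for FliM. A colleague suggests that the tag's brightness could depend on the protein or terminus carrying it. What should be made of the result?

Your colleague's mechanism is possible, but it would have to make each tag about 30% brighter on FliM to erase the difference. The mEGFP chromophore sits inside a protective barrel, so once folded it is largely indifferent to its partner or terminus. Both tags also experience the same cytoplasm. Unequal maturation could matter in rapidly growing cells, but 45 minutes at 37°C with little new synthesis should let most of both populations mature. You would need roughly a quarter of the FliG tags to be selectively dark or cleaved, and nothing here points to that.

Position in the evanescent field is another possible bias. FliM lies slightly farther into the cell than the N terminus of FliG. A rough 10 nm offset against a decay depth of 100 nm or more changes excitation by about 10% at most, and would make FliM look dimmer, so it cannot explain the excess.

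I would take the result as a real excess of FliM, about 1.3 × 34, or 44 copies per motor, conditional on the assumed FliG count. That is reasonable for a ring whose FliM content can remodel, and it should be reported as a population average under these conditions.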